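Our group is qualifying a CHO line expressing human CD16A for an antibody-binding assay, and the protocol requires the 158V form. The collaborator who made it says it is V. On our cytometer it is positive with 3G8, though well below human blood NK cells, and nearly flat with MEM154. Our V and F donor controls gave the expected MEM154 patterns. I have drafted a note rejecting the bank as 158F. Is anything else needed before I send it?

Rejecting the bank now could discard a correct V line and wrongly blame your collaborator. In NK-92 transfectants, V receptors can stain weakly with MEM154 despite clear 3G8 staining, probably because there are far fewer of them than on primary NK cells. That cause is unconfirmed, and I cannot say how closely CHO follows it. Still, your line is dimmer than your donors, so they do not establish that V would be detectable.

Hold the bank as "CD16A-positive by 3G8; residue 158 undetermined." Request the verified construct sequence and, preferably, sequence amplified cDNA from the bank itself across residues 48 and 158. Run parental CHO as a specificity control and a reaction without reverse transcriptase to detect DNA carryover. Accept or reject the variant on that result, even if MEM154 stays flat.

Before making MEM154 part of qualification, test sequence-verified V and F CHO transfectants beside your line, under the same culture conditions and at similar 3G8 intensity. If they do not separate reproducibly, leave that stain out of the acceptance criteria.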